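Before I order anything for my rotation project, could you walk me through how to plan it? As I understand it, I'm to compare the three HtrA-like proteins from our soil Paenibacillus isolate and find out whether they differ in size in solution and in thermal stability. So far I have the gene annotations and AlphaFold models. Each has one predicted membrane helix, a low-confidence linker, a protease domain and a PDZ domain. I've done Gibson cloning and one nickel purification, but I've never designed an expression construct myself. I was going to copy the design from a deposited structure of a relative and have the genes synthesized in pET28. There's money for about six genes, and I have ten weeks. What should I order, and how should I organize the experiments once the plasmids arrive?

Order each protease-plus-PDZ region twice, as wild type and catalytic Ser-to-Ala, codon optimized in pET28 with a cleavable N-terminal His tag. Compare the wild types, because the mutation can make an HtrA form larger assemblies. The mutants are backups against self-digestion, with results provisional unless they match wild type.

Remove the helix and disordered linker at equivalent positions, but keep the potential trimerization segment just before the protease domain. Check the relative's boundaries against your AlphaFold models before copying them.

- In weeks 1 to 3, await synthesis and book instruments.
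- In week 4, test BL21(DE3) expression at 18°C, trying MBP fusions if insoluble.
- In weeks 5 and 6, purify by nickel and size exclusion, wild types first, keeping every peak. Check by gel that they stay intact and cleave β-casein.
- In weeks 7 and 8, run SEC-MALS at three concentrations and thermal shifts, all in one HEPES buffer. Soluble Gram-positive HtrA constructs can be monomers, so don't assume a trimer.
- Keep two weeks for repeat preparations.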